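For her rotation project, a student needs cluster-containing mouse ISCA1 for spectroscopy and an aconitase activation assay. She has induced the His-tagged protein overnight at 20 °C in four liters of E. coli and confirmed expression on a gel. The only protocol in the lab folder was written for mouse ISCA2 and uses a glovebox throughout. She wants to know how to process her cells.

Start ISCA1 in air, in the cold, and process a matched half of the pellet in the glovebox as a check, since not all laboratories get the same outcome.

**1. Why depart from the ISCA2 protocol?**

Paralogs can need different handling. Anaerobic conditions that serve ISCA2 can leave tagged ISCA1 precipitated, whereas air can give soluble dimers, most holding a transferable [2Fe–2S] cluster.

**2. How should she judge the two halves?**

Absorption spectra take priority, because a cluster can remain bound after air changes its type or position. If they disagree, she should fall back on anaerobic purification. If they agree, she should multiply moles of soluble dimer by the smaller of iron and sulfide per monomer and take the higher yield. If only the bench half survives, she should confirm cluster type independently, for instance through whole-cell Mössbauer measurements on induced and uninduced ⁵⁷Fe cultures.

**3. Can the aconitase assay also move to the bench?**

No. She should run it anaerobically, with at least four irons per apo-aconitase and DTT to supply electrons for cluster fusion.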